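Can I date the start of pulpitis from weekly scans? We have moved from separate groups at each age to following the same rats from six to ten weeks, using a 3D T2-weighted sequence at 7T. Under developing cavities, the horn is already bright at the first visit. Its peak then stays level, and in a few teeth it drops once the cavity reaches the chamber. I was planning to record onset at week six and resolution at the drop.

Neither date follows from those images. Young rats have bright horns in healthy molars too, and moderate decay barely changes that appearance. Align each tooth's visits and compare neighboring slices with sound teeth of matching age. Record when brightness first extends beyond the normal horn into more of the coronal pulp, since inflammation can advance while the peak stays level. That dates visible spread, and true onset may be earlier. Record focal darkening at an exposure as probable severe inflammation. Evidence for these patterns is limited, so check them against terminal histology.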